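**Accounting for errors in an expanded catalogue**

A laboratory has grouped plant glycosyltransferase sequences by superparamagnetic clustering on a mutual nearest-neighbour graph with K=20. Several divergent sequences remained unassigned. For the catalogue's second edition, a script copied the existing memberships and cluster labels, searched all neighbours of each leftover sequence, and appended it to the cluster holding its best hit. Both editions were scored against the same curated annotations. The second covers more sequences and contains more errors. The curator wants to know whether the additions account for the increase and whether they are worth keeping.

A hasty report would misstate the quality of the additions by quoting the error rate of the whole catalogue, which mostly reflects the original entries. Attributing the extra errors to the additions, however, is correct.

That attribution becomes unsafe when everything is reclustered at a much larger K. Established clusters then acquire edges, and their members can supply most of the new errors even while the newcomers are largely right. Here the script copied the memberships and labels, and the reference annotations stayed the same. No original entry could change its score or drop out, so ordinary subtraction is enough.

1. In each edition, count the true positive (TP), false positive (FP) and false negative (FN) labels among annotated, assigned sequences, using the copied cluster labels.
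2. Subtract each first-edition count from its second-edition counterpart. The differences are the TP, FP and FN of the additions.
3. Calculate the error of the additions as (FP+FN)/(TP+FN), using those differences. State how many additions lack annotations and could not be assessed.
4. Calculate each edition's coverage as the number of assigned sequences divided by the total number.
5. Report sensitivity, TP/(TP+FN), for each edition, first for assigned sequences alone and then with the labels of unassigned sequences counted as misses.
6. Keep the additions if their error is acceptable for the catalogue's purpose. A list of candidates for enzyme assays can tolerate more mistakes than a reference used to annotate other genomes. If the error is too high, mark the additions as provisional or return them to the unassigned pool.

The curator can report that the entire increase comes from the appended sequences, and no further clustering is needed to establish this. Any mistakes in the first edition are still present, but they contribute equally to both totals and cancel in the subtraction.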